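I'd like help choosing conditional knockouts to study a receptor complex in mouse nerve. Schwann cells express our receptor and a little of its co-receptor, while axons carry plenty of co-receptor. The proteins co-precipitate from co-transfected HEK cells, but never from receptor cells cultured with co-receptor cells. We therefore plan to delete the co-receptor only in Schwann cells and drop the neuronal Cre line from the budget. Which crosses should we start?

Keep the neuronal line until you have run one more co-culture. Dropping it assumes that the receptor cannot engage axonal co-receptor, which your experiment has not established. Schwann cells have some co-receptor of their own, and the receptor may need that copy to capture one across the contact. Your receptor-only cells could therefore fail every time even if the complex forms in nerve.

**The deciding experiment mixes receptor-plus-co-receptor cells with neighbours carrying a distinguishable co-receptor.**

1. Check your HEK cells for endogenous co-receptor, so you know what the earlier receptor cells contained.
2. Make Myc and HA co-receptors, placing the tags in the cytoplasmic region without disturbing binding motifs. Use FLAG on the receptor, and never transfect HA into receptor cells.
3. Pair receptor-plus-Myc cells with HA cells. Alongside, pair receptor-only cells with HA cells, keeping receptor and HA levels comparable.
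4. Pair Myc-only cells with HA cells for background, and receptor-plus-Myc cells with empty-vector cells for antibody cross-reactivity.
5. Trypsinize and mix about 24 hours after transfection, then co-culture for 48 hours. Also grow receptor-plus-Myc cells and HA cells apart and combine their lysates.
6. Precipitate FLAG and blot inputs and precipitates for all three tags. Divide precipitated HA by recovered FLAG. This must exceed the cross-reactivity and combined-lysate controls, with the background lane clean. Myc cannot tell you whether anything crossed between cells.

If HA appears only when the receptor cells have Myc co-receptor, both sources may matter, so start both crosses. If it appears in both test mixes, added co-receptor is unnecessary, but axons remain a candidate source. If neither is positive, starting with Schwann cells is reasonable, although association between cells is merely undetected.

The evidence for this kind of dependence is slim, and a positive would prove neither direct binding nor a role in nerve. Still, the test costs far less than omitting a cross you need.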